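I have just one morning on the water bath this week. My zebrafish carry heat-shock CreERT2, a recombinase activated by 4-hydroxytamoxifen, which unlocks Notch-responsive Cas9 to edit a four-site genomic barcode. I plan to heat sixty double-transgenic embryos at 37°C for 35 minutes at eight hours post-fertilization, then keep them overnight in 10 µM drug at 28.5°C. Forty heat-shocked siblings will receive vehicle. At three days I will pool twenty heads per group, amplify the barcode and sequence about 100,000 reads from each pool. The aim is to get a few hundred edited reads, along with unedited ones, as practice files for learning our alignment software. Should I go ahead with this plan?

A few hundred edited reads out of 100,000 requires an edited fraction of only about 0.3%. Developing brain and retina have widespread Notch activity, so heads are a favourable source. If just a tenth of their cells descended from recombined, Notch-active cells, and a tenth of those acquired an edit, the pool would yield about 1,000 edited reads. Those deliberately modest figures are illustrative, but they show that efficient induction is unnecessary.

The heat shock stresses gastrulating embryos as well as inducing CreERT2. However, 37°C for 35 minutes is a mild, routine exposure, and only twenty of sixty treated embryos are needed, so even losing half would leave enough. Heat may also permit some recombination without drug, putting edits into the vehicle group. That would complicate a lineage experiment, but such reads are perfectly usable for learning alignment.

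4-Hydroxytamoxifen also acts on native oestrogen receptors and can disturb development at high doses. Overnight exposure at 10 µM is within ordinary zebrafish use, and it covers the hours when newly made CreERT2 is present. Slight developmental changes would not affect the value of the files. More than two days then remain for Cas9 to accumulate and cut.

Cas9 acting at four sites can delete the intervening DNA, occasionally taking a primer site with it. Those alleles would be lost, while shorter surviving ones would amplify preferentially. This distorts allele frequencies, but no frequency is being estimated, and the bias towards short products tends to increase the edited share. Unedited reads should still be plentiful because recombination is mosaic and many cells never activate the reporter strongly, with the vehicle pool providing a further supply. Twenty heads contain ample template for both kinds.

Go ahead as planned. The single morning on the water bath is very likely to provide the edited and unedited reads needed for practice.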